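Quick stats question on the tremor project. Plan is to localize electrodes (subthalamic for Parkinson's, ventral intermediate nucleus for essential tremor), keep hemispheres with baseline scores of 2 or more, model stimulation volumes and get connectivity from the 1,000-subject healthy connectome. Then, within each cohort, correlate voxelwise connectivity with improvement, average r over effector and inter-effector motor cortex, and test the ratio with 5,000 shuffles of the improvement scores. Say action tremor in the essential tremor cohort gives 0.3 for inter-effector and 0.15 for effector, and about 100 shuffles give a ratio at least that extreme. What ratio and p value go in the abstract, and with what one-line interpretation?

Report a ratio of 2.0 and a permutation p of about 0.02. For the abstract, I'd write: "In essential tremor, action tremor improvement was more strongly associated with connectivity to inter-effector than to effector motor cortex (mean r = 0.30 versus 0.15; ratio 2.0; permutation p ≈ 0.02)."

The ratio is 0.30/0.15, and the p value is 100/5,000. The usual correction of adding one to each count gives 101/5,001, which rounds to the same figure. Use the exact count in the final version, and state whether "at least that extreme" covered one tail or both.

I did consider whether the ventral intermediate nucleus might simply be better connected to inter-effector cortex, producing this pattern through electrode placement alone. That wouldn't explain your result. You are correlating differences in connectivity with differences in improvement within one cohort, so a connection that is uniformly strong across patients contributes nothing to r. The shuffles also keep every electrode, stimulation volume and connectivity map fixed, breaking only their link to outcome. The target's anatomy is therefore already built into your null distribution. The difference between subthalamic and thalamic targets would matter for a claim contrasting the two diseases, but this number comes entirely from the essential tremor group.

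Keep both r values in the sentence so that readers can see the size of the associations behind the ratio, and it's ready to go in.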